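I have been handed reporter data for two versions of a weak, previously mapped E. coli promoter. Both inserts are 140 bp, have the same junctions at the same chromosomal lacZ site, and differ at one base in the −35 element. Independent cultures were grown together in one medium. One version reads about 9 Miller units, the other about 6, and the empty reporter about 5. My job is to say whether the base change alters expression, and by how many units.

An insert can shift a reporter's background, so the empty strain is not necessarily the zero for a low reading. That matters when I ask whether a faint promoter exists or how much it contributes in total. For those questions I would need the same fragment with its −10 elements disabled.

Does my comparison depend on that zero? These two constructs have the same length, junctions and location, and differ at just one promoter base. Whatever inserting the fragment does to read-through or to a junction promoter should happen in both, and it cancels when I subtract one from the other. The empty strain never enters the calculation.

I can therefore do the ordinary comparison of two means. The difference is 9 minus 6, or about 3 Miller units. I will take its standard error as the square root of the sum of the squared standard errors, and use a Welch confidence interval to judge whether it differs from zero. I will report the change in units, as requested. No new strains are needed.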